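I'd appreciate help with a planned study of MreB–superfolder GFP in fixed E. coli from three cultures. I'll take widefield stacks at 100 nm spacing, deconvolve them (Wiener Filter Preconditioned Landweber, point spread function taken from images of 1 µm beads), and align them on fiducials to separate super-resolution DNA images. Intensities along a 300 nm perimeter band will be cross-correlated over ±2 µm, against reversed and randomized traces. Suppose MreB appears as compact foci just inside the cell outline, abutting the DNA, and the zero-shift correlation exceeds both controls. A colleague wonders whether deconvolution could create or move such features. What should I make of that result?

I wouldn't distrust deconvolution in itself, but I pause at the beads. A 1 µm bead is about four times wider than the lateral resolution and as wide as an E. coli cell. Its image is the true point spread function convolved with a large sphere. Unless that sphere was computationally removed, the algorithm will treat cell-sized structure as blur.

Is that error big enough to matter? It exceeds the entire 300 nm band. It can collapse smooth signal into compact spots, add ringing and pull peripheral fluorescence inward, towards the DNA. Real MreB also forms patches beneath the membrane, so a plausible appearance doesn't reassure me.

Would the controls catch it? Reversal and randomization break the spatial correspondence, so artefacts that follow cell shape, as the nucleoid does, can still beat both. Fiducials only correct alignment.

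I think your colleague is right here, and I wouldn't take this result as evidence of MreB–DNA association. I'd remeasure the point spread function with roughly 100 nm beads under matching conditions, reprocess the same stacks, and compare against the raw images and a uniform membrane label processed identically. Only foci and correlation that survive those checks deserve interpretation.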